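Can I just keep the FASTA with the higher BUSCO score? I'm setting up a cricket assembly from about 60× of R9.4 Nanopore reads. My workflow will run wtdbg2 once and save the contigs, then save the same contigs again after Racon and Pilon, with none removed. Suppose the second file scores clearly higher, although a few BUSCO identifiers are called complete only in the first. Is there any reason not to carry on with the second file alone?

You can carry on with it. The time to hesitate is when you have separate assemblies of noisy reads, particularly wtdbg2 runs seeded with ordinary and homopolymer-compressed k-mers. In one aphid, at least, those can contain different genes and end their contigs in different places. With such a pair, you would compare identifiers and alignments, then try merging if each had something to offer.

You are running the assembler only once. Both files descend from the same overlaps and the same contig layout, and polishing revises the consensus of those contigs. The earlier file therefore has no independently assembled regions or alternative joins to contribute. Merging it back could simply restore errors that you had corrected.

A few BUSCO calls can change in either direction when bases change, because a small insertion or deletion can alter a predicted gene. If one of those genes matters to you, inspect the short-read alignments at that spot.

Keep the polished file, purge haplotigs with cutoffs that suit your coverage, and move on to your usual quality checks.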